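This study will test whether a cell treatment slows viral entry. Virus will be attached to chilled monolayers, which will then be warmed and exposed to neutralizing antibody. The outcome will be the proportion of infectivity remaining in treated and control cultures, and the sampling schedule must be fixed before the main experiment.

Timing will come from a vehicle-only pilot using the study's virus, cells and antibody. Escape from antibody takes minutes in some systems and hours in others, and can differ twofold between antibodies, so a borrowed interval may miss the transition.

We will calculate the ratio of foci with antibody to foci without it at 0, 5, 10, 20, 30, 60, 120, 180 and 240 minutes, requiring near-complete neutralization at zero. Sampling will be extended until warmed points straddle 50% and the curve levels off. The main experiment will use the interpolated half-escape time.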